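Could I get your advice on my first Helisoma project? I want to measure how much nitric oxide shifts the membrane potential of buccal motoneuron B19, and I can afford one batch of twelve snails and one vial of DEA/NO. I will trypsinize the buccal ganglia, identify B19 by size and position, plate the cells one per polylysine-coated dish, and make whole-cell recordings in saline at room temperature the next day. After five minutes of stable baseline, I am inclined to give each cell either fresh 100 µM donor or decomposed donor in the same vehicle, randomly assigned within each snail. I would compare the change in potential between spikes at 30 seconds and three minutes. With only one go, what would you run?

Your design already covers the most likely sources of a false effect. Decomposed donor controls for diethylamine, nitrite and the disturbance of adding solution, while randomizing within each snail balances animal differences across the paired B19 cells. Isolation removes synaptic input, so a response can be attributed to the neuron itself. Misidentification is possible for a beginner, but B19 is large and consistently placed, and an occasional error should not favor either treatment.

Whole-cell dialysis could weaken a response that depends on soluble messengers. I doubt it will abolish one in such a large cell over this period, and learning perforated patch on your only batch would probably cost more recordings than it saves. Changes in firing can also influence the potential between spikes, but that is part of the response you are measuring, and your traces will show it. Your time points are reasonable as well. DEA/NO has a half-life of roughly a quarter of an hour at room temperature and neutral pH, so release will continue through both, although the 30-second value will partly reflect mixing and the buildup of nitric oxide.

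The risk I take most seriously is the single vial. The donor starts decomposing as soon as it meets neutral solution, and the solid deteriorates with moisture. Over several recording days, your fresh treatment could gradually become a second control, leaving a small or absent effect that looks biological.

I would run your comparison as designed, with the snail as the unit of pairing. Dissolve the vial once at 100 mM in ice-cold 10 mM NaOH, freeze single-use aliquots at −80 °C, and dilute one a thousandfold into buffered saline immediately before each application. Make the control from that same stock, diluted identically and left loosely capped at room temperature for at least a day.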